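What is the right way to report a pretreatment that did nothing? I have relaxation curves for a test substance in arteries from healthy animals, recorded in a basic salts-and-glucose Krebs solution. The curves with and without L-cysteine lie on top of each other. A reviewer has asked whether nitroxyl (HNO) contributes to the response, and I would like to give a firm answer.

The usual first move is to run a significance test and write that HNO is not involved. No statistic can justify that here, because your Krebs has no chelator. In such buffer, freshly added millimolar cysteine can fail against an established HNO donor in healthy rat mesenteric arteries, whereas it works once EDTA is included. Evidence beyond that tissue and donor is lacking, so check your own preparation.

Give the reviewer your buffer composition and say that the existing curves leave the question open. Then repeat them with roughly 26 µM EDTA throughout, running Angeli's salt in parallel in each animal group. Test both agents with and without 3 mM cysteine, applied five minutes in advance.

Look for either a reduced maximum or a positive ΔpEC50, defined as control minus treated, and put confidence intervals on both. If only Angeli's salt is inhibited, you can argue against extracellular HNO. If both are, you have support for HNO, although cysteine is not specific enough for proof. If neither is, the test has not worked.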